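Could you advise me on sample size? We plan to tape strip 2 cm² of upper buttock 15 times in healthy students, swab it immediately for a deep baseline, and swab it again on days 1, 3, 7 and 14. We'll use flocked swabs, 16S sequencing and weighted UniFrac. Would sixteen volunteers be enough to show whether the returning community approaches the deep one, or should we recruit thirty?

Any power calculation rests on your reference, which you collect after removing much of the material it is meant to describe. When sampling goes past the layer that holds a signal, what remains is largely background, and replication only measures that background more precisely.

Skin bacteria live mainly in the outer layers that your tape takes away. Your baseline could therefore fail or consist mostly of contaminants. Follow-ups would look falsely distant from it, and even thirty volunteers could miss a real approach to the deep community.

On the upper buttock, bacterial DNA can become undetectable by about 15 strips, while about 10 leave enough to sequence. Results differ between labs, so first run 16S qPCR after 0, 5, 10 and 15 strips with your own tape and pressure. Use the deepest level reliably above air-exposed blank swabs as the reference.

Assuming that is 10, give three separate patches on one buttock 0, 5 and 10 strips, and swab each once. On the opposite buttock, make four wounds of 15 strips, one per visit, so that earlier swabbing can't disturb later samples. Run a few volunteers this way, and calculate your sample size from the spread of their distances to their own baselines.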